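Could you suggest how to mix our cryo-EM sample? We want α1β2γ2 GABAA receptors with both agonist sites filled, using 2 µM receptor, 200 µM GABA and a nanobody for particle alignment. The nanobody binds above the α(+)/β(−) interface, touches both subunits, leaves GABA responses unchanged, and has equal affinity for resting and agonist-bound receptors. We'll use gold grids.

You won't run short of GABA, which outnumbers its sites fiftyfold. What made me pause is that a second partner grips a subunit carrying a pocket's lid. A partner that favours the closed shape may shut that lid from afar before the ligand gets inside. This is probably why a potentiating nanobody at this interface, given a head start, can leave the contacted β subunit's pocket closed but empty.

For that to happen, though, the binder has to shift the receptor towards closure. Yours binds resting and agonist-bound receptors equally well, so it cannot tip the balance between them, and the unchanged responses agree.

Mix in whichever order is convenient. It is fine to form the nanobody complex, add GABA to 200 µM, incubate on ice as you normally would, and freeze. Expect both pockets to fill, and process the data as usual.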